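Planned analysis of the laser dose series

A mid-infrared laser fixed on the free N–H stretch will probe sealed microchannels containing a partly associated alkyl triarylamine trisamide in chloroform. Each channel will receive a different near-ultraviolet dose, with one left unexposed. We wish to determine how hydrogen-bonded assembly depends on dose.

One wavenumber cannot separate bonding from the photo-oxidation these solutions undergo. We will therefore add prompt full spectra of exposed and unexposed channels, checking for products near 3200 and 1566 cm⁻¹ and 820 nm.

Bonding will be computed as 1 − A/A₀, referencing free N–H absorbance to fully dissociated neutral solute at equal concentration and depth. Radical percentages will not be deducted, since the spectral change far outstrips them. Every dose showing oxidation will be plotted as an upper bound, and described as inducing assembly only where an independent structural measurement agrees.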